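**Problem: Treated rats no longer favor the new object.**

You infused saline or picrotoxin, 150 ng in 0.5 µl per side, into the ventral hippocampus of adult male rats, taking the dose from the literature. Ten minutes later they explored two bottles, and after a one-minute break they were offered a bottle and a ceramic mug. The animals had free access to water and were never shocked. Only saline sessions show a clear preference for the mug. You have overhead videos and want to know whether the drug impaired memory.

The usual response is to cite the dose as subconvulsive and call the lost preference forgetting, but that label may be wrong for your animals. This dose can produce seizure-related signs in most rats, even without shock or thirst. It can also reduce sample exploration. Treat both as leading explanations.

**What to do**

1. Rescore every video for wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. Signs emerge 5–30 minutes after infusion, which overlaps your session. Only electrophysiology can exclude nonconvulsive seizures.
2. Fix exclusions before reanalysis, including convulsive seizures and under 5 seconds of exploration in either phase. Report signs for every infused rat. Milder signs survive exclusion, so check whether the deficit tracks them.
3. Compare bottle sampling and line crossings between treatments, since hyperactivity may draw rats away from objects. About 30 seconds suggests adequate exposure, but reaching it does not cancel a treatment difference.
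4. Compare (novel − familiar)/(novel + familiar) directly between treatments. Test the treatment-by-object interaction on raw times, then each object. Extra time at the bottle suggests forgetting, whereas less time at the mug may mean altered novelty processing.
5. Pilot lower doses, watching from infusion through testing. Even 100 ng can leave most rats shaking.
6. Add counterbalanced muscimol sessions. Ventrally, 250 ng is a reasonable start, as 500 ng can have nonspecific effects. Your short delay does not guarantee hippocampal independence, because dorsal inactivation can impair performance at one minute. Impairment with picrotoxin alone would suggest disruption of connected regions.

**What to report**

A memory interpretation is strongest if the deficit persists without signs or reduced sampling. Otherwise, write "impaired novelty preference" and name both confounds, without claiming that seizures caused it. The evidence is narrow and other laboratories' results are mixed, so let your own videos and pilot decide.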